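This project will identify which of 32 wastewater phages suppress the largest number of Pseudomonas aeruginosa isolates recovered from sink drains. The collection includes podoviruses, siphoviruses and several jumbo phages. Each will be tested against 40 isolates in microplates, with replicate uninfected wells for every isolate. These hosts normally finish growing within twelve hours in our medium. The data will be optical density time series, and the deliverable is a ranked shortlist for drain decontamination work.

**Primary window.** All pairs will be analysed from infection to 24 hours, regardless of when their controls become stationary. The customary virulence index ends at that transition and therefore misses any lysis that follows it. Using it here could eliminate a slow phage with wide coverage.

**Measurements.** Wells will contain 200 µL of exponential culture at OD600 0.1 and receive approximately 0.1 phage per cell. Readings will be taken at 15-minute intervals.

**Primary outcome.** We will compute R = AUC(infected)/AUC(same-isolate control), with both areas under the curve spanning the full window. Susceptibility is defined as R < 0.8, subject to verifying that this boundary falls outside control variability. Phages will be ranked by their totals of susceptible isolates.

**Secondary outcome.** Speed is defined as the earliest reading at which the cumulative area ratio is under 0.8. It will be tabulated separately and will not alter the ranking.

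**Sensitivity analysis.** Scoring will be repeated with the stationary-phase endpoint. Discordant pairs will be examined for delayed lysis or for early lysis with regrowth. Continued decline against controls at 24 hours will trigger an extended pilot run.

**Selection and confirmation.** The shortlist will favour complementary coverage and retain late lysers. Early sequencing will exclude temperate candidates. Hits will be verified by dilution plating of purified phage, using 0.3% top agar before any is rejected, because firmer overlays can conceal jumbo plaques. Some disagreement between assays is expected, and liquid culture may miss siphoviruses or phages with turbid plaques.

**Limitations.** Support for late lysis is thin and comes from related jumbo phages, so we will judge each candidate by its curves without inferring its behaviour from genome size. The 24-hour window is a practical choice that has not been shown to be optimal. Performance in drains will require its own testing.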